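Dear student,

A glance at thin sections of gerbil cochlea could persuade you that a gene driven by the synapsin promoter stays in neurons. After injection into newborns, most inner hair cells can express it too, possibly owing to high local dose. The sections simply catch few of them.

Similarly, the textbook list of four Eagle-positive stem cells in each fly embryo half-segment omits a fifth in the thorax, which is easily given its neighbour's name. Each marker's reputation rests on an incomplete inventory.

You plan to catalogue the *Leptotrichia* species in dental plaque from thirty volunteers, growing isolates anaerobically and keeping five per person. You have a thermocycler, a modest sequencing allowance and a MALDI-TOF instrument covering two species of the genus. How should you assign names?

Your library is another short inventory, and anything omitted may inherit the nearest listed name. Unlisted species would be your hair cells or fifth stem cell, making familiar species look commoner and plaque less diverse.

In the related *Streptobacillus*, a sister species at about 89% genome identity can score 2.0 and pass both diagnostic PCRs while remoter ones fail the spectral match, leaving only the genus established. Laboratories disagree about this, and for *Leptotrichia* it is only my suspicion, so test it. Record "*Leptotrichia* sp." initially, then compare near-complete 16S and housekeeping gene sequences with type strains. Resolve doubtful isolates by average nucleotide identity, using 95–96% as the boundary. Rely on spectra only after adding confirmed strains and seeing the nearest relatives separate.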